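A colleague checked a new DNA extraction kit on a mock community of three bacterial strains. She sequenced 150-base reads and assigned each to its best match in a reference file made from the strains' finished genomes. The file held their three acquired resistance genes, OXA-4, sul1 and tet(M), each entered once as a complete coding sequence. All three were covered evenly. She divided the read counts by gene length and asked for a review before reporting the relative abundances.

The analysis is sound, and she can report it as it stands.

Best-match counting goes wrong when the references offer several names for the same stretch of DNA. CARD v3.1.4 does this by listing OXA-33 and OXA-140, which are shortened copies of OXA-4. A search against that release can scatter one gene's reads among several labels. The analyst must then trace those entries to the identical full-length allele and confirm it by assembly, without defaulting to the better-known OXA-1.

Her reference file settles the matter. It contains one complete sequence for each of three unrelated genes, so no entry sits inside another and an OXA-4 read has no rival label. The allele names also come from finished genomes of the very strains she extracted. There is nothing to merge, and a new assembly would only repeat what those genomes establish.

She should keep the best-match assignments and divide each gene's reads per base by the sum of the three values. Her methods should state how the reference file was built.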